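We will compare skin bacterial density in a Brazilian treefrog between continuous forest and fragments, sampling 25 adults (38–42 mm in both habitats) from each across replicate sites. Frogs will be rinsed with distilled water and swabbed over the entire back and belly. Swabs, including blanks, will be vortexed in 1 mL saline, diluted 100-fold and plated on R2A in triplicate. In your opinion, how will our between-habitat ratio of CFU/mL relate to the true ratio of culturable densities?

Consider what a bacterium goes through here. It sits in mucus while distilled water runs past, taking loosely attached cells with it. That brief dilute bath is unlikely to harm a resident of skin that regularly meets rain, and the move into saline and onto R2A is mild for most such organisms. Cells that cling to the skin or swab, or land in clumps, are undercounted, but that should happen similarly in both habitats.

Its chance of being collected also depends on the area swabbed, so larger frogs could give more colonies at the same density. However, area scales roughly with length squared, and even if every frog were 42 mm in one habitat and 38 mm in the other, the difference would be only about 22%. With both groups spanning that range, a more realistic 1 mm difference in means gives roughly 5%, which is small beside the severalfold variation usual among skin counts.

The cell then waits in the tube, alongside any antimicrobial secretions the frog released during handling. It could die there or, given warm hours, begin dividing. But the secretions are diluted into 1 mL and then another hundredfold, and saline offers little food. To distort the ratio, survival or growth would have to differ systematically between habitats, and nothing you describe suggests that. Keeping the tubes cool and plating after a similarly short delay is sufficient.

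I would therefore expect your CFU/mL ratio to track the true ratio of culturable densities closely, within sampling error. Absolute counts will underestimate what is on the skin, but the recovery fraction, dilution and swabbed area should largely cancel. Provided the plates are countable and the blanks are essentially clean, a twofold difference in counts can be read as roughly a twofold difference in the density of bacteria culturable on R2A.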